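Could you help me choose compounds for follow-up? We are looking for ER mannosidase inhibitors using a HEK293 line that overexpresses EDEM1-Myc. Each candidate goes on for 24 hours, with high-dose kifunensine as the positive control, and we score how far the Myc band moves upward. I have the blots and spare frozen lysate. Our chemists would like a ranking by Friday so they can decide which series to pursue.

Rank them on the portion of the shift that PNGase F removes. Lengthy kifunensine exposure can slow even deglycosylated EDEM1. Its sluggish signal cleavage may be responsible, although this is unproven, and the extra 2–4 kDa would mimic mannose retention. Whether your candidates do likewise is unknown.

1. Denature the vehicle, kifunensine and candidate lysates, and digest half of each.
2. Run each comparison on one gel, keeping the digests together and verifying complete deglycosylation.
3. Score each compound as its gap from vehicle before digestion minus its gap afterward.
4. Flag any remaining gap as unexplained by N-glycans.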